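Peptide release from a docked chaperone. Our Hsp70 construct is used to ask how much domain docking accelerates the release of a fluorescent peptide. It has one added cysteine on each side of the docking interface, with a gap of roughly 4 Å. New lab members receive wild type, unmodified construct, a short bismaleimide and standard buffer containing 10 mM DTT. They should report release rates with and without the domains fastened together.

Treat the unmodified construct as docked until shown otherwise. Its cysteines can bond spontaneously, and standard buffer may fail to separate them, hiding much of the acceleration.

1. Crosslink one aliquot straight after thorough reduction and removal of reductant. This supplies free thiols for the reaction and gives a reference that DTT cannot unlock.
2. Measure release from that reference, unmodified construct and wild type at 0, 10, 25, 50, 100 and 150 mM fresh DTT. Slowing restricted to the unmodified construct indicates a disulfide, while slowing everywhere indicates a general DTT effect.
3. Pick the gentlest condition on the low plateau of the unmodified-to-crosslinked rate ratio. Opening could need upwards of 50 mM, so begin with 100 mM at pH 8 for 30–60 minutes at room temperature. These values are unvalidated for chaperones, so let your curve decide.
4. Hold DTT at the selected level in both samples to prevent reoxidation. If it disrupts the assay, use a matching single-cysteine variant, which cannot form the internal bond.
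5. Confirm opening on a nonreducing gel beside oxidized and reduced standards. Acid-quench and alkylate in denaturant first to preserve the state present in the assay.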